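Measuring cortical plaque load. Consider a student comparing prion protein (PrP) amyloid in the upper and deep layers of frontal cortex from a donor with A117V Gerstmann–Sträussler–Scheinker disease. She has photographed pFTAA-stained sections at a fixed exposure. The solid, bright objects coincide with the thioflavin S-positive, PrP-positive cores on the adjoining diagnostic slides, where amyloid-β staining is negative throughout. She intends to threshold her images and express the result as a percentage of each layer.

Her plan is sound. Oligothiophenes such as pFTAA mislead when they fail to label the core and instead mark something deposited around it. This can happen in cerebellum with the F198S mutation, where a dark centre may sit inside a fluorescent border that is probably amyloid-β. Here, however, the bright objects are already known to be the PrP cores, and there is no amyloid-β staining to account for. The result also fits the known labelling of A117V neocortical plaques. She has no reason to change dyes.

She should outline the upper and deep layers, omit folds and tears, and sample fields systematically within each outline. She then sets one threshold above tissue background, applies it to all images and inspects the overlays to see that they follow the core edges. For each layer, amyloid load is 100 × core area / sampled tissue area.

If she also wants total PrP-immunopositive area, it belongs in a separate column, because antibodies detect diffuse, nonamyloid deposits as well. The pFTAA measurements answer her question as they stand.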